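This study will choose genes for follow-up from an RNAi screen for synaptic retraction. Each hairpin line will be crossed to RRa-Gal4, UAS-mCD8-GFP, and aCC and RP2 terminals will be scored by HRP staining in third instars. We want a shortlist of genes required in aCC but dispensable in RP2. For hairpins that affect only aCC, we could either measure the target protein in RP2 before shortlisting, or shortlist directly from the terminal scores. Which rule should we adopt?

We will measure the protein first. Screen larvae carry one driver-GFP chromosome, which labels essentially only aCC in third instars, while two copies add RP2. Apparent selectivity could therefore reflect poor targeting. Because results differ between labs, we will compare RP2 labeling in our own one-copy and two-copy larvae side by side. GFP will not substitute for the protein measurement, since unlabeled cells may express weakly or have expressed earlier. Where depletion fails, we will first try two driver copies and remeasure. Only genes with confirmed RP2 depletion and intact RP2 terminals will be shortlisted.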